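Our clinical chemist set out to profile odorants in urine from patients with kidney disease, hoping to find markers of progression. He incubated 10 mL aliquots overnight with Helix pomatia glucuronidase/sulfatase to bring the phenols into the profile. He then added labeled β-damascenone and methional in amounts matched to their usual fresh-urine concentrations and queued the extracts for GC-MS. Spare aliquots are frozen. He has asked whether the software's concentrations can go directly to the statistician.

Exporting those numbers unchecked could pass off extrapolations as measurements and distort differences between patients. The enzyme treatment affects more than phenols. Damascenone can increase around thirtyfold and methional around tenfold, although neither offers an obvious site for conjugation. His extracts are therefore probably underspiked.

He should inspect every analyte-to-standard ratio and accept only those within a calibration running from 1:5 to 5:1. Diluting an extract will not help, because analyte and standard are diluted together.

For repeats, he should digest spare urine and then add standard equal to fresh concentration × 10 mL × the anticipated increase, initially 30 for damascenone and 10 for methional. These are weakly supported guides for healthy adults, particularly the damascenone figure. He must establish his own by measuring several patients' urines with and without treatment, then bring the spikes toward 1:1. Some patients will still need individual adjustment.

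The statistician should receive the values labeled as post-treatment concentrations, since the origin of the additional material is unresolved.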